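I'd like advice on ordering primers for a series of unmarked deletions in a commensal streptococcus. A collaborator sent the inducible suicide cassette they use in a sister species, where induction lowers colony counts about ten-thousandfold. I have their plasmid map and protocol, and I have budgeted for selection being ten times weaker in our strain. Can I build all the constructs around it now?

Wait, because your margin must include no selection whatsoever. One repressor residue can change selection a thousandfold in a relative while making no difference in the original host. Xylose-inducible fst-sm, for instance, selects in Streptococcus gordonii with XylR(A7T) but hardly at all with XylR(A7S), although strain coverage is thin.

Sequence the cassette you received, then compare variants in your strain at each intended locus. Divide colony counts per mL without inducer by those with inducer. Proceed at 1,000 or more, provided uninduced growth is normal. Near one, switch variants.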